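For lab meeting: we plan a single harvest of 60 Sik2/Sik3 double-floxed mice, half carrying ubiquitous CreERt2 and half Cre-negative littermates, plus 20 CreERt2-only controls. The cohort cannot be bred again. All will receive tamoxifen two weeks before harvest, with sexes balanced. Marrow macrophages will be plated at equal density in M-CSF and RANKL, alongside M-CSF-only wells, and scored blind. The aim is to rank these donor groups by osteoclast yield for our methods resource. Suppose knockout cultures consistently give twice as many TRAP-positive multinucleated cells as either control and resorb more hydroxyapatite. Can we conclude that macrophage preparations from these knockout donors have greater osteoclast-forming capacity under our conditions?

The claim concerns how many osteoclasts a macrophage preparation yields under fixed culture conditions, so an alternative explanation matters if it would make that ranking false or attach it to the wrong donor group.

Tamoxifen affects bone and marrow, but every mouse receives it. It also activates CreERt2, which can damage hematopoietic cells independently of any floxed gene. Cre-negative littermates escape that effect, whereas the CreERt2-only mice share it. Conversely, if Cre toxicity depressed the CreERt2-only baseline, or that line differed in background, the littermates would still provide a sound comparison. A twofold excess over both controls is therefore hard to attribute to either problem. Balanced sexes and blind scoring address two further sources of bias.

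Ubiquitous deletion has broader consequences. SIK2 and SIK3 act downstream of the PTH receptor in osteoblast-lineage cells, and two weeks without them could alter RANKL exposure and marrow composition. Equal plating density would then equalize cell number without equalizing the proportion of responsive or already primed precursors. Knockout cells might also proliferate or survive better after plating. Each possibility would complicate a claim that SIKs act within macrophages to restrain differentiation. Here, however, each is simply a way for a preparation to have greater osteoclast-forming capacity, and anyone repeating the protocol would obtain the same advantage. Incomplete deletion would likewise leave the observed donor ranking intact.

The readout could mislead if the counted cells were nonfunctional polykaryons, or if impaired fusion produced more numerous but ineffective cells. Greater hydroxyapatite resorption argues against both, and the M-CSF-only wells show whether any differentiation occurs without added RANKL. Although the cohort is irreplaceable, none of these concerns calls for an extra arm to meet the stated aim.

The supposed results would support the conclusion that preparations from knockout donors have greater osteoclast-forming capacity under these conditions, with little risk of a misleading ranking. The harvest can proceed as planned.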